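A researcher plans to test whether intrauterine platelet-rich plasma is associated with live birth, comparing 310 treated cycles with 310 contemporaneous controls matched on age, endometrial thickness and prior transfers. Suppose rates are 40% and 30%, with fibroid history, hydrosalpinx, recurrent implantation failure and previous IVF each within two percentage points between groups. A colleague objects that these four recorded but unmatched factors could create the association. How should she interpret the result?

Matching on three variables does not guarantee balance on others, and all four named factors can plausibly affect live birth. To confound the comparison, however, a factor must also differ between the groups. The bias it produces is approximately its difference in prevalence multiplied by its effect on the live-birth rate.

Suppose, generously, that each factor lowers that rate by 20 percentage points. A two-point imbalance then contributes 0.4 points, and all four together contribute roughly 1.6 points, provided every imbalance favors treatment. The observed gap is ten points. Overlap among the factors, or imbalances in opposite directions, would probably make the actual bias smaller still.

Unrecorded differences are a separate matter. Embryo quality, or whatever led clinicians and patients to choose the treatment, could matter if substantially imbalanced. For example, a feature that raises live birth by 20 points would need to be about 50 points more common among treated cycles to explain the whole gap, although a smaller imbalance could explain part of it. Nothing given shows such a difference, but it remains a limit on causal claims.

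She should report that platelet-rich plasma is associated with a live-birth rate ten percentage points higher (95% interval roughly 2.5 to 17.5), a risk ratio of about 1.33. The four recorded factors are too closely balanced to have created that association, and adjusting for them should leave it nearly unchanged. It stands as an observational finding, with a randomized trial needed to establish that the treatment causes the gain.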